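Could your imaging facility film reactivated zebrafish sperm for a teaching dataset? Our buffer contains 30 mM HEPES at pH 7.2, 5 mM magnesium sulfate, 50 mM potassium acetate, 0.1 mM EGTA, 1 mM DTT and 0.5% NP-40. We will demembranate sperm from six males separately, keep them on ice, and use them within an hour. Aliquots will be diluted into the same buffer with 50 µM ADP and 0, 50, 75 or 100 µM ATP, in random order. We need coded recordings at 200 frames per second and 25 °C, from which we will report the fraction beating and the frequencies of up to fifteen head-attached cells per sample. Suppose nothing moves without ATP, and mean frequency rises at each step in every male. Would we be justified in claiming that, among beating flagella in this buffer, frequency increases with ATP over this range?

At 200 frames per second, we can resolve beat frequencies below 100 Hz. Demembranated flagella supplied with 100 µM ATP or less should beat well under that, probably at a few tens of hertz at most, so aliasing is unlikely to scramble the order. Filming everything at 25 °C removes temperature as a competing explanation.

The ATP around each flagellum may differ somewhat from what you pipetted. Dynein and other ATPases consume it, and you have no regenerating system. In a dilute suspension that loss should be modest, and comparable aliquots starting with more ATP will still have more. Adenylate kinase can also make ATP from your added ADP, but the motionless controls show that this source, together with any carryover, cannot sustain beating. ADP itself affects dynein, yet every sample starts with the same amount, and magnesium is in large excess throughout. These details could bias a kinetic constant, but they give no reason to expect a false upward trend.

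The axonemes may deteriorate during an hour on ice, particularly with detergent still present. Random order keeps that from consistently favouring one concentration, and coding protects the choice and measurement of cells. Attachment by the head changes the mechanical load, but does so at every concentration. Could higher ATP recruit a different set of flagella? It could, which would complicate a claim that each individual flagellum speeds up. Your claim concerns those that are beating, and you will report their fraction alongside it.

Fifteen cells give only a moderately precise mean, and the independent replicates are your six males. Still, a rise at both steps in all six would be very hard to get by chance, and it is what dynein's dependence on ATP predicts. The frequency comparison naturally covers 50 to 100 µM, since the zero sample has no beating cells.

That result would justify your claim with good confidence, and we can film the samples using the buffer and settings you propose.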